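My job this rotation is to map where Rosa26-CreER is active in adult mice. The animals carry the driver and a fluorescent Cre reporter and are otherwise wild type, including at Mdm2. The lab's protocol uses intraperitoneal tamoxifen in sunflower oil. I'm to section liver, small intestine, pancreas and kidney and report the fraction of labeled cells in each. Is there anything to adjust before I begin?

A healthy injected control only shows that a procedure is tolerated by mice of that control's genotype. This becomes a problem when induction creates a mutation that makes the animal vulnerable to the procedure. Adult Rosa26-CreER mice switched to Mdm2 I438K are the known case. Intraperitoneal tamoxifen in sunflower oil damages their gut and takes their weight down to humane endpoints, while controls stay well and subcutaneously induced mutants escape the injury. If mice with a similar allele fell ill at induction, I would compare routes before blaming the genotype.

My mice have normal Mdm2, and all that tamoxifen will switch on is a fluorescent reporter. Mice with wild-type Mdm2 tolerate intraperitoneal dosing, and the two routes activate a Cre reporter equally. Changing route therefore wouldn't improve the map, and running both would use extra animals for nothing.

That leaves an ordinary job.

1. I'll confirm the driver and reporter genotypes and record starting weights.
2. I'll include Cre-negative reporter mice to set background fluorescence, and oil-only mice carrying both alleles to show any labeling without tamoxifen.
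3. I'll inject intraperitoneally on the lab's approved schedule, with the usual weighing and welfare checks.
4. I'll collect all four organs at the same interval after the last dose and process them alike.
5. I'll image each organ with the same settings across groups, divide labeled cells by total cells counted, and summarize by mouse.
6. I'll state the dose, oil, route and collection day alongside the map, and present the values as reporter recombination.

Nothing about these animals calls for a departure from the lab's protocol, so I'll prepare the tamoxifen and use it as written.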